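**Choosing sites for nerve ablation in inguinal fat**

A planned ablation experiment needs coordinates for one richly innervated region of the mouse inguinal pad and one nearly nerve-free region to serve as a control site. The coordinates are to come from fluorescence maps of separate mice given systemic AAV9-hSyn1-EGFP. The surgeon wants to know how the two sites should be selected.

Confirm the vector's coverage before choosing coordinates.

1. Co-stain pilot pads for GFP, tyrosine hydroxylase and CGRP. Systemic AAV9-hSyn1 can miss both axon classes, making innervated regions look empty, and results differ among labs.
2. Include a saline control, so that autofluorescence is not scored as labelling.
3. Keep hSyn1 if both classes are covered, because its background is lower.
4. Otherwise test EF1α, which labels both here, matching capsid, reporter, dose and route to isolate the promoter.
5. Select both sites from maps made with the vector that passes.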